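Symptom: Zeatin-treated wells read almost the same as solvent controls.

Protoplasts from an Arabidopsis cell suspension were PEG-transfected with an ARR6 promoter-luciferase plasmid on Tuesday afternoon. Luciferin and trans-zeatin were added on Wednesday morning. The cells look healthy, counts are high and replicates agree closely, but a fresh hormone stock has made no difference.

Likely cause: The cells rested too long. The reporter is expressed throughout the night, and the stored enzyme probably obscures what cytokinin adds. High counts therefore do not show that the assay is working, and baseline normalization cannot rescue the plate.

First remedy: Repeat with a morning transfection and a 6-hour rest at about 25°C. Then divide the cells into mock and hormone wells, at least four each, and add D-luciferin to 200 µM. Collect an hour of baseline at 5-minute spacing. At hour 7, add trans-zeatin to 1 µM or solvent and keep reading. Look for a peak around 1 to 2 hours later. Compare post-treatment curve areas by both ratio and difference.

If the problem persists: Measure an endogenous cytokinin target by qPCR. Native transcripts can still rise severalfold after an overnight rest, so their induction points to a masked reporter. A co-expressed type-B response regulator supplies a positive control, with total DNA equalized using empty vector. Since the best timing may differ between cultures, also test rests of 4 and 8 hours.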